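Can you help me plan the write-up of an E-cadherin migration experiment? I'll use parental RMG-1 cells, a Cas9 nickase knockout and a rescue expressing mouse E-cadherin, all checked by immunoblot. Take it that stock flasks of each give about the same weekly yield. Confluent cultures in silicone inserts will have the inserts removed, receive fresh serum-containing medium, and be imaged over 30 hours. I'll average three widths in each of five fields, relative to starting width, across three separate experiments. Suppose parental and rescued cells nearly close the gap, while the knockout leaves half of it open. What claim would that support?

Removing an insert leaves a clean gap, which the flanking sheets fill mainly by spreading and crawling. In serum, division also contributes over 30 hours, so a slow-growing knockout could look like a slow-moving one. Leaving half the gap open would take a substantial growth deficit, however, and that would compound over a week into clearly lower flask yields. Yours are about equal, so proliferation is not a credible explanation for a difference this large.

The rescue ties the defect to E-cadherin loss, since restoring the protein would not be expected to correct an off-target edit or a clonal peculiarity.

The result would support the claim that E-cadherin is required for efficient collective migration of RMG-1 cells in this assay. You could write: "E-cadherin knockout impaired collective migration, leaving about 50% of the gap open at 30 hours, and mouse E-cadherin restored closure to near parental levels." Show the immunoblot and closure curves, mention the similar growth, and use the three experiments as your replicates, averaging fields within each.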